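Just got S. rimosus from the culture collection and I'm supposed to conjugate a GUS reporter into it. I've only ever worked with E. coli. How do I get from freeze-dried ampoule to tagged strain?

You'll revive the strain, make a spore stock, mate it with an E. coli donor and purify the exconjugants, which takes about five weeks.

Open the ampoule aseptically, rehydrate the pellet in 0.5 ml tryptic soy broth for 30 minutes, and spread it on the collection's recommended medium and soya flour mannitol agar (SFM). Grow at 28 to 30°C, then spread a single colony into several SFM lawns. When they turn powdery, usually in 7 to 10 days, rub the spores into water, filter through sterile cotton wool, pellet and freeze in 20% glycerol at −80°C. Always return to this stock, because S. rimosus is genetically unstable on subculture.

Meanwhile, check that your reporter has oriT and an integrase, and test your spores against its antibiotic. S. rimosus tolerates several aminoglycosides, so for apramycin try 50 to 500 µg/ml. Transform the plasmid into ET12567/pUZ8002, which mobilises it and leaves it unmethylated to avoid restriction. Grow this slow donor with kanamycin and chloramphenicol at 25 µg/ml each, plus your plasmid's antibiotic.

For the mating, wash 10 ml of donor at OD600 0.4 to 0.6 twice in LB and resuspend in 0.5 ml. Suspend about 10⁸ spores in 0.5 ml 2×YT. Heat half at 50°C for 10 minutes to trigger germination and leave half unheated, because some S. rimosus strains are heat sensitive. Cool, mix each with half the donor, pellet and spread on SFM with 10 mM MgCl₂. After 16 to 20 hours at 30°C, overlay with 1 ml water containing 0.5 mg nalidixic acid to kill E. coli and enough selective antibiotic for the whole agar volume. Include a plate without donor.

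Pick colonies after 5 to 7 days, restreak twice on both antibiotics, confirm by PCR and freeze spores from three clones. Stain with X-Gluc beside the parent only after purification, since leftover E. coli can turn blue too.

If nothing grows by day ten, test the donor on S. lividans, then try a milder heat shock, young mycelium or another mating agar, such as tryptic soy or casein starch, since SFM doesn't suit every strain. Electroporation is also established for S. rimosus.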